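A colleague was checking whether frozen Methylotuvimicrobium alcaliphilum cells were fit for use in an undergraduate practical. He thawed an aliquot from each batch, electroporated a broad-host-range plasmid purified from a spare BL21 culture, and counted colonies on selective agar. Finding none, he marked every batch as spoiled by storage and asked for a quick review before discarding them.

Colonies arise only when DNA enters a cell, survives and replicates, so the count tests the plasmid preparation as well as the cells. BL21 has Dam but naturally lacks Dcm, and DNA without Dcm methylation can fail completely in this species. These plates therefore cannot establish storage damage. He should keep the batches, prepare the plasmid in Dam⁺ Dcm⁺ TOP10, and repeat the assay with a no-DNA control. Because the warning about BL21 is inferred from its genotype, he should pulse equal amounts of both preparations side by side.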